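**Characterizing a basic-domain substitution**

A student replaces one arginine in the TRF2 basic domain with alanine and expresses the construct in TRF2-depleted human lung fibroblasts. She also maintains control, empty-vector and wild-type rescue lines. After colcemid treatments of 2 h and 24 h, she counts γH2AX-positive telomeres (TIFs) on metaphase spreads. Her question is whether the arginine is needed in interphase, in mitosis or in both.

Spreads alone cannot date the damage seen at 2 h. Such foci ordinarily reflect interphase because mitotic deprotection takes around four hours of arrest, but her substitution might shorten this interval.

She should therefore count TIFs in untreated interphase cells from all four lines, using 45 nuclei in each of three biological replicates. The assay is informative only if depletion raises the count and wild-type TRF2 brings it down. Within each replicate, she then subtracts the wild-type rescue mean from the mutant mean, keeping nuclei, 2 h spreads and 24 h spreads separate.

An excess in nuclei means that the early metaphase foci may be partly or wholly inherited. An excess at 2 h with none in nuclei indicates accelerated mitotic deprotection, which the customary 24 h minus 2 h calculation would discard as background. An excess confined to 24 h leaves that calculation reasonable.

Acceleration has been inferred for only a few alleles, from fixed cells. Scoring G2 nuclei and adding briefer arrests would help her distinguish it from failure just before mitosis.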